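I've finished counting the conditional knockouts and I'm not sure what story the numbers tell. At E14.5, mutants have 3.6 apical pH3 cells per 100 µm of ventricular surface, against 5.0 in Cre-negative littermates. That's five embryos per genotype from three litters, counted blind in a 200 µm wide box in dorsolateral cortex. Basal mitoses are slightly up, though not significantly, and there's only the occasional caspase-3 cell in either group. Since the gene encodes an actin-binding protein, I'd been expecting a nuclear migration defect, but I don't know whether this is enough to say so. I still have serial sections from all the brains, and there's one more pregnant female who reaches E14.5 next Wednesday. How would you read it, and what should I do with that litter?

You have 28% fewer apical mitoses per 100 µm, but that doesn't yet establish a migration defect. Fewer progenitors, a slower cycle or a shorter mitosis could all give the same result, as could an expanded ventricular surface spreading the same mitoses further apart. Nuclei that fail to reach the surface often divide ectopically, so check whether the basal gain comes close to the apical loss in absolute numbers. Death looks unlikely at this age, though earlier loss remains possible.

Before Wednesday, stain your spare sections for Pax6, Tbr2 and pH3. Cytoskeletal disruption doesn't always expand the surface, so check by tracing its length between the same landmarks in matched sections. If it's longer, multiply mutant densities by the mutant/control length ratio and interpret the difference that remains. Fewer Pax6 cells overall with a normal mitotic fraction would suggest a smaller pool. Extra Pax6-positive, Tbr2-negative mitoses away from the surface would favour failed migration or delamination, and ZO-1 will show whether the apical junctions are intact.

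I'd use the litter to test migration directly. Give the dam EdU at about 50 mg/kg intraperitoneally, collect two hours later, and stain for EdU, pH3 and Pax6. Measure each labelled progenitor nucleus's distance from the ventricle. In controls, the leading nuclei should have reached the surface. If mutant nuclei lag while the fraction of mitoses carrying EdU is normal, migration is the likely problem. If that fraction also falls, G2 may be prolonged, and you'd need live slice imaging to separate the two.

One litter may give only a couple of mutants, so treat it as a pilot and set up more matings now.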